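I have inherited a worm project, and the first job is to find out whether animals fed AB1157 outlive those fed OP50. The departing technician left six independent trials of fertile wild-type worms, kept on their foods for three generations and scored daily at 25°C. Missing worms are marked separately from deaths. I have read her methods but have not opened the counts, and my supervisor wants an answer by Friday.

The detail that matters is that these are *E. coli* diets at 25°C. I should expect any difference mainly in the first ten days or so of adulthood, with the survivors finishing at similar ages. My habitual logrank test would blend the informative early deaths with later ones that may point the opposite way.

So, before looking, I am committing to the generalized Wilcoxon test, which weights each death time by pooled survival. I will call `survdiff(Surv(day, dead) ~ food + strata(trial), data = counts, rho = 1)` and show the logrank result beside it, whichever is smaller.

For effect size, I need the difference in Kaplan-Meier means with a confidence interval, and the ages at 75% mortality. I must not turn an unimpressive logrank p-value into "at most a few percent."

That expected timing has a narrow evidence base, so I will plot −ln(1 − deaths/number at risk) by day on a log scale and see whether an early gap recurs. Even if it does, I cannot claim slower aging.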